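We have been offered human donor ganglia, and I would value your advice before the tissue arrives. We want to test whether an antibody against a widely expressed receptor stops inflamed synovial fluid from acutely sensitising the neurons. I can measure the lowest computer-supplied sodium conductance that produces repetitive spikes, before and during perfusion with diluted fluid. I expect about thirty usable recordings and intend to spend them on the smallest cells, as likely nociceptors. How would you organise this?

I would spend the first recordings finding out which cells have room to shift. With acute inflammatory mediators, small and larger neurons tend to finish at similar thresholds, but small ones start almost there. Larger cells can give several times the absolute signal, so committing everything to small cells could leave a working antibody looking inactive.

This pattern rests on limited evidence and may not hold for human neurons or synovial fluid. Do not import the 30 µm cutoff. Pilot both size classes with fluid and control antibody, check drift without fluid, and favour the medium–large cells if they start higher and fall further.

Choose transiently firing cells that you can convert. In each condition, reset to −65 mV and raise conductance, rechecking rheobase with two-second steps, until rheobasic stimulation gives more than three spikes. Divide by capacitance. If fluid alone produces repetitive firing, enter zero.

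Compare absolute before-minus-during differences between antibodies, accounting for baseline and donor. With so few recordings, expect to detect only substantial block, and limit your conclusion to the size class you tested.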